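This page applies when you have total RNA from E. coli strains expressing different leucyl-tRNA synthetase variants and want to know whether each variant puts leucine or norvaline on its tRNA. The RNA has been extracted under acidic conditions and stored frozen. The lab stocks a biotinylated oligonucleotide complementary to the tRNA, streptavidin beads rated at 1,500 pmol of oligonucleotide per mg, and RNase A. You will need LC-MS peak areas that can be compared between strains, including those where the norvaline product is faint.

Use only enough beads to hold the probe, and strengthen faint peaks by loading more RNA. A generous pellet feels safe, but doubling an adequate one can forfeit most of the signal in a small on-bead digest. Poorer digestion is suspected, though product may also stick or become trapped.

1. Work out bead mass as 1.25 × pmol of probe ÷ capacity. For 600 pmol with our stock, that is 0.5 mg. If a replacement stock binds less, try reducing the probe first so that the pellet stays small.
2. Incubate the probe with 250 µg of RNA in 500 µl of 2× SSC, pH 4.8, at 50°C for one hour. The acidity protects the aminoacyl ester.
3. Cool, bind to the beads, and wash with that buffer to remove other tRNAs.
4. Suspend the beads in 10 µl of buffer and add 11 µl of RNase A (1.5 U/µl in 200 mM sodium acetate). Allow ten minutes at room temperature to free the acyl-adenosine, then stop with 2.2 µl of 50% trichloroacetic acid.
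5. Spin, withdraw a set aliquot, and add a set amount of leucine-enkephalin. Measure the liquid left over, since carried-over wash changes the dilution.
6. Run LC-MS and add the 2′ and 3′ peaks, as both are product. Report (summed area ÷ standard area) × (total supernatant volume ÷ aliquot volume). This corrects for dilution but cannot undo losses from excess beads.
7. Include no-RNase and unrelated-probe tubes. Both should be blank if the product comes from your tRNA.
8. Before comparing strains, run one preparation at 0.25, 0.5 and 1 mg in triplicate, and select the least that gives near-maximal signal. The starting mass rests on limited evidence, and the penalty may be absent with larger digests or eluted RNA.
9. Lock bead mass and RNA input for the series. Otherwise, recovery differences will resemble charging differences, and dividing by input will not help because the response need not be proportional.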